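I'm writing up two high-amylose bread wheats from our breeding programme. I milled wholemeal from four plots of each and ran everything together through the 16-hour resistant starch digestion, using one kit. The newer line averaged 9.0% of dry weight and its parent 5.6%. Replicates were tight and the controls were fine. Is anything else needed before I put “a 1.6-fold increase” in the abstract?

Yes, repeat the comparison with a different lot of pancreatic α-amylase. Swapping that reagent alone can double a wholemeal reading while leaving controls and purified starch almost unmoved. Your lines could respond unequally, so running them together does not secure the ratio.

Digest all eight flours with both lots over several runs, holding everything else constant, and divide the newer line's mean by its parent's for each lot. Keep “1.6-fold” if both support it. Otherwise, state both ratios and limit your claim accordingly. Nobody yet knows how commonly lots disagree.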